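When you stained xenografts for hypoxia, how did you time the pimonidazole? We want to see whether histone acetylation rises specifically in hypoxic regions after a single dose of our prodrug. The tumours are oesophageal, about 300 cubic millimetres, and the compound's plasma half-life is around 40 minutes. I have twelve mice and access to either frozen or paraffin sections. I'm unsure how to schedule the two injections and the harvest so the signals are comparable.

I haven't run these experiments myself, but the standard timing is pimonidazole at 60 mg/kg intraperitoneally, 60 to 90 minutes before harvest. Keep that interval identical in every mouse and vary only the time since the prodrug.

With a 40-minute half-life, I'd harvest four mice at two hours and four at four hours after dosing, with two vehicle controls at each time. Give pimonidazole 60 minutes before each harvest. Acetylation lags exposure and can fade within hours, so these times are a reasonable bracket. Dosing the prodrug first also limits any competition for reductive activation. Randomise by tumour volume, and avoid prolonged anaesthesia during labelling because it alters oxygenation.

I'd choose paraffin for its better nuclear morphology. Halve each tumour immediately, fix one half in neutral buffered formalin for 24 hours, and snap-freeze the other for western blots or drug levels.

Co-stain one section for pimonidazole, acetyl-histone H3 and DAPI, using a directly labelled anti-pimonidazole antibody to avoid mouse-on-mouse background. Exclude necrosis and compare nuclear acetylation in positive and negative regions, treating each mouse as one replicate. Compare that ratio with the vehicle group, since hypoxia itself changes acetylation. Also plot intensity against distance from the hypoxic edge, because released drug may diffuse and blur a simple two-region comparison.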